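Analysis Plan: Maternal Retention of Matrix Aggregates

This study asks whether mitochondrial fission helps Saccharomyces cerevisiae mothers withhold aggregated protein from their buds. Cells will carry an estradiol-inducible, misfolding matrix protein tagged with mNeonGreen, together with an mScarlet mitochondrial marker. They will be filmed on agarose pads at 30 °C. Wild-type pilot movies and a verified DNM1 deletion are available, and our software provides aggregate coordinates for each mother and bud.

Primary comparison. We will compare wild type with dnm1Δ fzo1Δ, which lacks fission yet keeps tubular mitochondria. The existing dnm1Δ strain will serve solely as a morphology control. Its unchecked fusion generates nets that concentrate aggregates and can erase or invert the expected defect. Because that concentration is uneven, adjustment for inherited mitochondrial volume would leave the bias intact.

Secondary comparison. We will examine residual clustering through the matrix using dnm1Δ mgm1Δ, a tubular strain presumed to lack matrix continuity.

Strain validation. Both doubles will be derived from dnm1Δ, preventing the fragmentation and mitochondrial DNA loss that follow when fusion is removed first. The reporter will be integrated last. Movies at ten-second intervals must show tubules without fission.

Outcomes. A 90-minute induction will supply several aggregates, whereas constitutive expression would leave one or two. Over the next 120 minutes, we will measure aggregate count, mean distance to the centroid, and residence in nets or tubules. The proportion of buds acquiring any aggregate will be calculated from 200 cells per strain, then stratified by starting count.

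Supporting analyses. Diffusive encounter time, t = x²/(2D), will be compared with cell cycle length, where x is aggregate separation and D is the diffusion coefficient relative to the mitochondrion. Wild-type fission positions will be scaled from 0 at the aggregate edge to 1 at the nearest tip or branch point and tested against a uniform distribution.

Interpretation. A role for remodeling will be supported if the tubular mutants show both delayed clustering and increased inheritance. We predict the strongest changes in dnm1Δ mgm1Δ, although altered cristae could contribute. Good retention in dnm1Δ will not count against the hypothesis. Neither double separates fission from fusion. Prior evidence covers only one model protein and strain background, so we will estimate effect sizes directly and make no claims about cytosolic aggregates or other species.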